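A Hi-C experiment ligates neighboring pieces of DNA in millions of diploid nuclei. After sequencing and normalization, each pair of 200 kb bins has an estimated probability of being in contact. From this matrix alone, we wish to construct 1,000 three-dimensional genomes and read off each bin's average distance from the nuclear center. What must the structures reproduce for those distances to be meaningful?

Begin with one nucleus. Each chromosome touches a few neighbors, and those neighbors differ between cells. Pooling therefore spreads interchromosomal contact over an enormous number of bin pairs, each with a small probability p.

Among S structures, a pair contributes about S × p contacts. A cutoff c thus removes

lost contacts ≈ S × Σ p, summed over pairs with p < c.

Every term is tiny, but the sum is large, and it carries information about chromosome placement. Discarding pairs because each occupies only a few structures consequently distorts radial positions. Restraint violations cannot expose this loss, since they count only retained pairs.

It follows that the interchromosomal cutoff should be set separately, close to the sampling limit 1/S. Here, use about 0.002, or two structures per contact; 0.008 still removes too much. Add contacts in descending stages, alternating assignment and coordinate optimization to convergence.

This argument does not fix the exact value, which rests on noise-free simulation. Check whether late stages differ more than independent runs do, and test positions against unfitted DamID or imaging.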